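Living cells respond to our preparations before we start measuring. Seal a recording pipette onto a cultured neuron, and the mechanical disturbance sends a calcium wave into some of its neighbours. For several minutes those cells fire too readily, so early recordings exaggerate their excitability.

Or stall ribosomes with a drug, hoping to preserve their contacts with a regulatory protein. A strong, hour-long treatment can reduce those very contacts, probably because the cell reacts by shutting down the initiation of protein synthesis. Both preliminaries are really stimuli.

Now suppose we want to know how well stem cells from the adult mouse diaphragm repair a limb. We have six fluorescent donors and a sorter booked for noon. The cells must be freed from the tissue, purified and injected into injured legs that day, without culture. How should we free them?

We'll need warm enzymes, and the cells will be alive to feel them. Tissue disruption is our pipette, and digestion time our drug exposure. A conventional 90 minutes should therefore make these cells look poorer at repair than they are. The neurons recover if you wait, but here cells die, so we must prevent the response.

Digestion itself activates the kinases p38 and JNK, reducing survival and engraftment. Block both from harvest through sorting, with 10 µM SB202190 and 2.5 µM SP600125, using a tenth of that for harvest and washes. Digest in two 20-minute rounds, and put the cells released by the first straight on ice.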